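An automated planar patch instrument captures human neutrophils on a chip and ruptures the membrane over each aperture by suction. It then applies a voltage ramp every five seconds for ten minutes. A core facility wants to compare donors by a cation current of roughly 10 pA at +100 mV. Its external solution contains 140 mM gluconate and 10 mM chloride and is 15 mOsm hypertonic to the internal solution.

Each sweep sums all the charge crossing a membrane whose interior is exchanging with the chip's solution. After leak correction,

I(measured) = I(cation) + I(proton) + I(anion).

Anions entering give the same sign as cations leaving, so the last two terms must be made small.

First, 100 µM free Zn²⁺ suppresses the proton term but spares the anion term. Gluconate binds zinc and calcium, so their totals must be raised.

Second, at strongly positive voltage the anion term is approximately

I(anion) ≈ k × a(t) × (1 − b) × ([chloride] + 0.16[gluconate]).

Here k is a scale factor, a(t) is channel activation, b is the fraction blocked, and the concentrations are external. The coefficient 0.16 is gluconate's relative permeability.

Third, consider substitution. This bath gives 10 + 0.16 × 140, or about 32 mM, against 150 mM for chloride alone. Roughly a fifth remains. Expect tens of picoamperes in chloride, and thus a remainder that could rival the signal.

Fourth, consider activation. Mild hypertonicity would keep a(t) near zero if these LRRC8A-dependent channels required swelling. However, dialysis opens them within minutes without it. Low internal ionic strength makes this worse, so keep ½Σcz² near 150 mM, summing over each ion's concentration c and charge z.

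Two effective options follow. Raise b by including 100 µM NPPB in all external solutions, with gluconate replacing most chloride on both sides. Or keep a(t) near zero by perforating with amphotericin, accepting that chelators and messengers cannot enter and that the NADPH oxidase may activate. Before adopting NPPB, test it on the cation current in perforated cells.

Finally, measure the remainder, because permeability only roughly predicts current and the need for NPPB in gluconate is established only qualitatively. After ten minutes, exchange external gluconate for chloride at constant free divalents and correct junction potentials. Increased outward current means b is still below one.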